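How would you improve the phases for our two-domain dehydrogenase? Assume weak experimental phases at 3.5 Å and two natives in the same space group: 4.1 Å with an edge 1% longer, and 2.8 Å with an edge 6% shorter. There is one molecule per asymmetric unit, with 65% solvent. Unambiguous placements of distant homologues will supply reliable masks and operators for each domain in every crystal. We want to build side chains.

Combining a compressed specimen with an uncompressed one calls for some thought, since flexible objects may no longer superimpose. With only a crude envelope and one operator, shrinkage like yours can ruin averaging, probably because the domains shift relative to each other. But that failure depends on making one transformation serve the whole molecule. You will have a dependable mask and transformation for each domain, so movement between them is already accounted for.

Go straight to cross-crystal averaging with the 2.8 Å native. Give DMMULTI both domain masks and their operators, refine the operators, and extend the phases gradually to 2.8 Å. The very different cell is an asset here. Build into that map and follow Rfree as usual.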